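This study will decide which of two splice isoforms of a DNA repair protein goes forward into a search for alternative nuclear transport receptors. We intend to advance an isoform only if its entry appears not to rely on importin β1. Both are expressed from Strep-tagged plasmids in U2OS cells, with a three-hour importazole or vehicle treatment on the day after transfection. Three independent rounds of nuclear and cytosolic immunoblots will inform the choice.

Selection will rest on nuclear loss relative to overall loss. The drug can lower the abundance of transfected gene products, so an isoform using another receptor could lose nuclear signal and be wrongly excluded. A dependent isoform could show no cytosolic buildup and be wrongly advanced.

Every round will include a cytosolic Strep-tagged reference with the same promoter, under both treatments, to measure general decline and nuclear background. Lamin and GAPDH will serve as purity checks and as nuclear and cytosolic normalizers, respectively.

The endpoint is the nuclear drug-to-vehicle ratio divided by the cytosolic drug-to-vehicle ratio. An isoform scoring below one in every round, without similar nuclear loss in the reference, will be classed as dependent. One scoring near one will advance provisionally. Signals close to nuclear background will be classed as unresolved.

Findings on this decline are sparse and inconsistent. Whole lysates of all three constructs will show whether it occurs here and whether the reference follows each isoform. If totals collapse, we will assess viability and shorten exposure before selecting.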